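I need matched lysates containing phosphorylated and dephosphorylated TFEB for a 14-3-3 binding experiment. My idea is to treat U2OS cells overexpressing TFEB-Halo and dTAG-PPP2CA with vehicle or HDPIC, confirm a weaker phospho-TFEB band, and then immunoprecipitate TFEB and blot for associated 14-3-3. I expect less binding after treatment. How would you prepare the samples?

You could report weaker binding when you simply had less TFEB to pull down. In your cells, increasing HDPIC or PhosTAC7 depletes TFEB-Halo without the faster migration that indicates dephosphorylation.

Switch to TFEB-dTAG and bromoTAG-PPP2CA, and give vehicle or 100 nM BDPIC for two hours. Treat cells carrying inactive H118Q phosphatase alongside. As for any target, divide phospho-signal by total target in the inputs, and require a lower ratio or shift that depends on both compound and active enzyme. Then immunoprecipitate from those lysates and report 14-3-3 per unit of recovered TFEB.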